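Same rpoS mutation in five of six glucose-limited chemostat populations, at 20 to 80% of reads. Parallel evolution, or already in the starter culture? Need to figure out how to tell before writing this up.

If it's the identical nucleotide change, my bet is that it was in the starter. Glucose limitation strongly favors rpoS loss, but many mutations achieve that, so independent populations usually carry different alleles.

1. Check how the vessels were founded. One shared overnight makes standing variation likely, while six separate colonies argue for independent origins.
2. Inspect the reads and run the ancestor through the same pipeline to exclude a mapping artifact. An indel in a repeat or an IS insertion could be a real hotspot.
3. Test the starter and earliest frozen samples by droplet digital PCR or deep amplicon sequencing, with a verified wild-type clone to set the background. This is the most direct test, but a negative can't exclude variants below your detection limit, often around 0.1%.
4. Sequence two or three mutant clones per population. Shared passenger mutations indicate common ancestry, including cross-contamination, though their absence proves little. Weak bubbling with hydrogen peroxide helps you pick likely rpoS colonies.

If no starter survives, or it tests negative, rerun a few chemostats from separate, sequence-checked colonies. Recovering the same change would support a hotspot.

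Should the origin remain unresolved, report that the allele reached 20 to 80% in five of six populations, consistent with selection, and that standing variation cannot be excluded.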